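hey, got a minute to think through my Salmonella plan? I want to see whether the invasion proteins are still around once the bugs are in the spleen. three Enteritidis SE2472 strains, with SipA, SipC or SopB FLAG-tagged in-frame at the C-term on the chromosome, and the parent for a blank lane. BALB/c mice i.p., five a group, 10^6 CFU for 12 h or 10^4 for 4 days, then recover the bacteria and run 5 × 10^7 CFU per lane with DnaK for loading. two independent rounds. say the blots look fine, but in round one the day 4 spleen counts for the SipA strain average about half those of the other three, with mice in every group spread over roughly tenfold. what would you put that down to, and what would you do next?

The thing that catches my eye is that the low group carries a tag on SipA's C-terminus, the end that binds actin, so it's fair to wonder whether FLAG has weakened the strain. But I'd put this down to ordinary mouse-to-mouse variation.

Half is only 0.3 log. A tenfold spread among five mice implies an SD of roughly 0.4 log, which makes the standard error about 0.2 log for comparing that group with the other fifteen animals. Having one of four groups land that far below the rest is unremarkable, and small differences in inoculum could contribute too.

The biology doesn't favour a tag effect either. SipA matters mostly for invading the gut epithelium, which you bypass by going i.p., and splenic growth depends much more on SPI-2. Even losing SipA function altogether wouldn't be expected to change these counts much. You're also loading the same 5 × 10^7 CFU per lane and checking DnaK, so a smaller harvest doesn't mean a weaker band.

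I'd go on to round two unchanged, plate the inocula as usual, and report the individual log counts from both rounds. There's no reason here to remake the strain or add mice. If you have FLAG bands of the right size at day 4 and the parent lane is blank there, those proteins are still present in the bacteria recovered from the spleen.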